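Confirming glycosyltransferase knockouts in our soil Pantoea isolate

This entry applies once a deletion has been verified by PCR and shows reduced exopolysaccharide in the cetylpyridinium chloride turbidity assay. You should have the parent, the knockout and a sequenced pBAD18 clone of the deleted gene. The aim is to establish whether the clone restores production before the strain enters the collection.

1. Transform parent and knockout with clone or empty vector, giving each a matched baseline.
2. Assay at zero and 0.2% arabinose, because evidence is too sparse to predict which suits a gene. Exclude glucose, which represses useful leakage.
3. Evaluate uninduced samples first, and record reproducible restoration as complementation. Leakage can provide sufficient enzyme, while induction can return production to knockout levels.
4. Compare the two induced parent cultures. Less polymer or slower growth with the clone signals overexpression harm, so mark failed rescue at that dose as inconclusive.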